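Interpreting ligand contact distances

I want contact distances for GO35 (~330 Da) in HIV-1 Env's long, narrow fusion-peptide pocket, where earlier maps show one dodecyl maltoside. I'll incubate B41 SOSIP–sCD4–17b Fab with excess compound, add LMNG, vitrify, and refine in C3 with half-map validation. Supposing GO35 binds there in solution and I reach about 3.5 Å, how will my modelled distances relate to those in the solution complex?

If I imagine ending up with wrong distances despite good half-map agreement, my first suspect is that I built GO35 into detergent density. Both half-maps would contain the same impostor, and this pocket is known to accept dodecyl maltoside. But that detergent has a single slender chain. LMNG is about 1,000 Da, with two chains and two maltosides joined at a central quaternary carbon. To compete, it would have to thread one short chain into a narrow pocket while accommodating the branch and everything else at the entrance, and do so against excess GO35. That seems unlikely, so the earlier occupancy gives me little reason to expect displacement.

Could LMNG instead draw the compound into micelles? At the low concentrations usual for grids, added shortly before freezing, it would have to remove most of the excess ligand to empty the site. I would expect at worst somewhat weaker density, with the bound geometry unchanged.

My other suspect is C3 averaging, which could blend occupied and empty pockets. The three sites are equivalent, though, and excess compound favours filling them all. A C1 reconstruction or symmetry-expanded classification of the same particles would reveal serious unevenness. Vitrification should otherwise preserve the dominant bound arrangement.

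I therefore expect my modelled distances to approximate those in the solution complex, without a substantial systematic shift from the preparation. The main limit is resolution. At 3.5 Å, individual atoms are unresolved and positions depend partly on restraints, so I would allow roughly 0.5 Å on well-defined contacts and up to about 1 Å for flexible groups. I could identify the contacting residues and the general pose, comparing flipped poses if the density is ambiguous, but I would describe hydrogen bonds as probable and would not interpret differences of a few tenths of an ångström.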